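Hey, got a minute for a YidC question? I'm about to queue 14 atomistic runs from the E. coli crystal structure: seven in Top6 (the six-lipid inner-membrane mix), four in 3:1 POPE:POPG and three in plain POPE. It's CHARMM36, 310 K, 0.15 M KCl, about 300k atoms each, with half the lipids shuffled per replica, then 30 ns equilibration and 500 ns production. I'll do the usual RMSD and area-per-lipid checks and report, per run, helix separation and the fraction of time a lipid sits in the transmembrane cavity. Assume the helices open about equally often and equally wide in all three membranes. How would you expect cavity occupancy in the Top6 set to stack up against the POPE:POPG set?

Let's start with what occupancy responds to. The helices have to part, a lipid has to be nearby, and it has to be comfortable enough inside to stay. We've assumed the opening is the same, so any difference must come from the lipids. Top6 is roughly 80% PE and 20% PG, against 25% PG in the binary mix, so the groove and its conserved arginine see nearly the same headgroup supply. The tails differ, mainly through Top6's cyclopropane rings, but both bilayers are fluid at 310 K, and a ring bends a chain much as a cis double bond does. That could shift residence times modestly, but it gives us no clear reason for one membrane to fill the cavity and the other to leave it empty.

Could a chance cluster of one species beside the opening fake a difference? It would need to persist for most of a run, strongly favour entry and recur mainly in one set. At a rough diffusion coefficient of 5 to 10 µm²/s, a lipid wanders 3 to 4 nm in 500 ns. Exchange is slower against the protein, but most neighbours should turn over, and shuffling varies the starting arrangement. Clustering might colour one run, but it is unlikely to drive the comparison.

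Now suppose membrane composition has no effect at all. We would still see scattered values, because a lipid that enters early can stay for hundreds of nanoseconds while another run stays empty. With seven runs against four, Top6 also has more chances to produce a striking trajectory, so we should compare the per-run fractions rather than the best examples.

We should therefore expect broadly similar occupancy in Top6 and POPE:POPG, with overlapping ranges and any gap between the means probably smaller than the run-to-run spread. Go ahead and queue them as planned.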